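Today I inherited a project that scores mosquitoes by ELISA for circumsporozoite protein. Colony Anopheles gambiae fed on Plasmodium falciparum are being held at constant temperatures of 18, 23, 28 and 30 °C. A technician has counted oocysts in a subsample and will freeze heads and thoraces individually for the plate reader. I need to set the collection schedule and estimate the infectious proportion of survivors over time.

I could use the plates just for timing and make every curve climb to its oocyst prevalence. That would go badly wrong in the hottest cabinet. Although almost every oocyst carrier becomes gland-positive in mild conditions, success drops away above 28 °C, leaving something like one in seven at 30 °C. My fit would call those parasites slow, when the successful ones are fast.

So I'll give conversion its own parameter, C, in p(t) = O × C × F(t). O is the proportion with oocysts, and F(t) is the proportion of successful infections mature by day t. Mortality gets a separate analysis.

First, I'll collect 10–60 mosquitoes daily per cabinet until positivity is flat, allowing months for the coldest. The extremes deserve the largest samples and extra cabinets one degree apart. ELISA can detect protein outside the glands, so I'll validate it against dissections.

Next, I'll fit counts and plate results together, treating positives as binomial with probability p(t). For timing, I'll use F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k]. G is the gamma cumulative distribution for parasite development, and μ and k are the mean and dispersion parameters of the zero-truncated negative binomial for oocyst loads.

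After fitting each cabinet alone, I'll choose pooled curves, probably distinct logit-quadratics for O and C. Then I'll compare C with plateau positivity over oocyst prevalence. A continuing rise tells me to wait, whereas a low, flat line tells me infections failed.

If a cabinet yields no usable plates, I can multiply its O by a C borrowed from the same temperature, propagating both errors. C starts from established infections, so early losses enter only once.

The 30 °C figure has little replication, and any cold decline is less certain, so I'll repeat both ends. My results will describe sporozoite presence, leaving transmission per bite unknown. Other species, wild mosquitoes or daily temperature cycles would need new measurements.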